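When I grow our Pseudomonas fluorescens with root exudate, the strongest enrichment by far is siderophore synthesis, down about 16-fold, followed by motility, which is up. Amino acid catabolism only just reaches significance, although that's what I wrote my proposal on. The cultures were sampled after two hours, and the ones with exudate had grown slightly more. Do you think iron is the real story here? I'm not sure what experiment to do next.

Iron is probably a real part of the response, but it may say more about your medium than about roots. A 16-fold fall in siderophore genes most likely means that the controls were short of iron and the exudate supplied some, or mobilised it with chelators such as citrate. Slightly more growth is unlikely to explain that much. Check your existing data first: lower pvdS and iron uptake receptor expression, with higher iron storage expression, would support this.

Next I'd grow cultures with and without exudate, each with and without about 50 micromolar ferric chloride. Use four biological replicates and harvest at matched density in exponential phase. Run RT-qPCR on pvdS, a pyoverdine synthesis gene, fliC and two or three of your catabolic genes, with two stable references. Whatever iron alone reproduces is an iron effect, while whatever exudate still changes with ample iron is your exudate response. Motility could fall into either group.

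For a quick pilot, read pyoverdine fluorescence per unit OD, at about 400 nm excitation and 460 nm emission. Include a plant-free collection blank, because leftover iron from plant nutrient solution could explain the whole drop.

Your proposal is still viable. Siderophore genes swing widely under many conditions, and fold-change rankings favour such genes over steadier ones, so coming first need not mean mattering most. Enrichment can also look weak when only a few pathways in a broad category respond, so inspect individual operons. Exudate amino acids may also be gone by two hours, so add a sample at 20 to 30 minutes.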